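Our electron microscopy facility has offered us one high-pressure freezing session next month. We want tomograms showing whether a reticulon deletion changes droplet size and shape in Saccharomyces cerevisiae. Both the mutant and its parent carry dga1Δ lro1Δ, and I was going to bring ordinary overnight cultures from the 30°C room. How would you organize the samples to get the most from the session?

Freeze cells grown at 37°C for 24 hours. Your strains store only steryl esters, and at 30°C many sections will miss their few small droplets altogether. Worse, even seipin loss has little effect on droplet size there, which higher resolution cannot fix. Warmer growth supplies more ester and more droplets, and brings that defect out strongly.

Rehearse beforehand with the parent, the mutant, and a matching sei1Δ strain in triplicate. Use inositol-free synthetic medium with 2% glucose, a starting OD600 of 0.1, and 200 rpm at both temperatures. After 24 hours, make sure the cells are stationary and alive, then inspect them with 1 µg/mL BODIPY 493/503. Proceed once the warmed parent shows extra droplets and sei1Δ shows minute and outsized ones.

Repeat that growth for freezing day. Compare the full spread of sizes in the tomograms, and take per-cell counts from fluorescence stacks, since sections sample only part of a cell.

Freeze some 30°C material too. Reticulon mutants may respond differently from seipin mutants, and temperature itself changes membrane lipids.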